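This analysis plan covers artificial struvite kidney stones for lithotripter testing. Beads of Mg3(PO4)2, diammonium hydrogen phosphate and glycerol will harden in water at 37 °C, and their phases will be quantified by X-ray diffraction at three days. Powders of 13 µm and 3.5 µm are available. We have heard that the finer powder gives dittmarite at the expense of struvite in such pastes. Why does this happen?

Fine powder does cut struvite by about nine tenths and roughly triple dittmarite, without reducing residual Mg3(PO4)2. Dittmarite, with one crystal water to struvite's six, is most plausibly the product of water-starved setting. Fines could contribute by slowing water entry, or lengthy milling could make them reactive enough to favour dittmarite even with ample water.

We will quantify all three phases with both powders to check the effect at our bead size. Production will use the 13 µm powder unless that comparison favours the finer one.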